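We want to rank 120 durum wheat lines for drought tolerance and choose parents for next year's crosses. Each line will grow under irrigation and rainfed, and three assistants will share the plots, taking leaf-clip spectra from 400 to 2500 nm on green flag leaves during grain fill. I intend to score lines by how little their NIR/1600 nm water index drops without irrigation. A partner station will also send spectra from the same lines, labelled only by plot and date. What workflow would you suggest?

Have all three assistants clip the upper face, and record the face with every scan. On these leaves the lower face reads wetter on 1600 nm indices, under both water regimes. A line scanned from above in its irrigated plot and from below in its rainfed plot will appear to lose less water than it does, and could earn a place in your crosses that way.

With the face fixed, keep your index, (NIR − R1600)/(NIR + R1600), where R is reflectance. It is among the most sensitive to water regime. On the first day, scan both faces of about 20 leaves per regime and compare the paired face gap with the regime gap, for both the index and the estimate below.

Ask the partner which face they use. If they cannot say, or use both, fit the PROSPECT 5 leaf model to every spectrum from both stations and extract equivalent water thickness. This estimate of water per unit area separates irrigated from rainfed plants with no detectable face effect.

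Unless the partner confirms upper faces throughout, base the joint ranking on equivalent water thickness.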